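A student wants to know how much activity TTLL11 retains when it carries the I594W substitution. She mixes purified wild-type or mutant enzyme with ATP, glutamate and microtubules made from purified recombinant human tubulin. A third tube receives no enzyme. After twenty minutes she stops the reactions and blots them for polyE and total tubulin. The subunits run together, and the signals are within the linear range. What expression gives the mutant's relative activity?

Let S be polyE over the whole tubulin band, divided by total tubulin. Then S = B + T + X, where B is baseline, T is new tubulin glutamylation and X is new glutamylation of neighbouring proteins.

In transfected HEK293T lysates, X matters because an unidentified substrate between α and β stays modified by binding-defective TTLL11. These tubes contain purified components, so X = 0 and the no-enzyme tube supplies B.

Subtraction therefore leaves T, giving relative activity as (S_mutant − S_no-enzyme)/(S_wild-type − S_no-enzyme). She can measure the combined band as usual, without separating the subunits.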